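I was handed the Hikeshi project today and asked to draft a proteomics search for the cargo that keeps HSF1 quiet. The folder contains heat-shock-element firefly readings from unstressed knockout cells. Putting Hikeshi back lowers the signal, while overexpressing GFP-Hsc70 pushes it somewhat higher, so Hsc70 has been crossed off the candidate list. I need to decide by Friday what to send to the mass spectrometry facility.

The whole search rests on that crossed-out name, so did Hsc70 ever reach HSF1? The plasmid map shows no added targeting signal, and these cells lack its carrier. I can't count on abundance to get it into the nucleus. Most of it would have been in the cytoplasm with luciferase, which is one of its clients. If it kept that enzyme working longer, I would get extra light from the same amount of transcription. That mechanism is only a hypothesis, but the exclusion is already unsafe.

What I need first is GFP-Hsc70 with a classical nuclear localization signal, so importin-α/β can carry it. I'll titrate it beside the old construct and an export-tagged one, image all three, and keep Hikeshi as my positive control. I'll check DNAJB1 and HSPH1 by qPCR. For the enzyme question, I'll use constitutive firefly with and without Hsc70, dividing light after two hours of 25 μg/ml cycloheximide by untreated light.

If nuclear Hsc70 lowers both light and transcripts, it goes back to the top of the list. The facility booking can wait.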